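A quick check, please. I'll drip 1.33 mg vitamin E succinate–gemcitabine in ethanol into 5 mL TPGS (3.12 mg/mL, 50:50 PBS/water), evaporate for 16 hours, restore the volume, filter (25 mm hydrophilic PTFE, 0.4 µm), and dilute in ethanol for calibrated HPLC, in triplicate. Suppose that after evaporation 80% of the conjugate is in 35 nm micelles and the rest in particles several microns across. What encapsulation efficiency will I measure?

The filter is what defines "encapsulated" here, so I'd look at whether it passes the micelles cleanly. At 35 nm they are about a tenth of the 0.4 µm pore size and should go straight through, while particles several microns across will be retained. Those particles amount to only about 0.27 mg, which is too little to form a cake that would hold back micelles on a 25 mm disc.

Could a conjugate this greasy stick to the membrane? You have about 1.06 mg in micelles, so losing five percentage points would take nearly 70 µg of adsorption. Hydrophilic PTFE is low-binding, and there is 15.6 mg of TPGS present, at roughly fifteen times its critical micelle concentration. That keeps the conjugate in micelle cores and coats the available surfaces. As a rough estimate, I'd expect losses of a few micrograms to a few tens of micrograms, or a couple of points at most. Liquid left in the housing reduces the volume you collect without changing its concentration.

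Restoring the volume corrects for evaporation, and the ethanol dilution breaks up the micelles so that HPLC sees their whole load. Freely dissolved conjugate should be negligible. The filtrate should therefore contain about 0.21 mg/mL, against a nominal 0.266 mg/mL.

You'll measure an encapsulation efficiency of about 80%, give or take a few points of ordinary preparation and assay scatter.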